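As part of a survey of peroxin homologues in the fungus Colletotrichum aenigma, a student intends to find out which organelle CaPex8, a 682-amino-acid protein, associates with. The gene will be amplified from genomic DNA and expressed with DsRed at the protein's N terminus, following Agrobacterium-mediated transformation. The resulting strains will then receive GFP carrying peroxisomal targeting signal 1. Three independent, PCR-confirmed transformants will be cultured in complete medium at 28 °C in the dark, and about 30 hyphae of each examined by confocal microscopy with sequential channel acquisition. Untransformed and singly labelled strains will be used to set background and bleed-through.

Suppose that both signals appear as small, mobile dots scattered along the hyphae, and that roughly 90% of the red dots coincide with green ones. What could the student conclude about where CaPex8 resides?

Let's follow one DsRed–CaPex8 molecule from the ribosome. It folds in the cytosol and meets the import receptors. Fungal Pex8 proteins typically carry a peroxisomal targeting signal at the C terminus, which our N-terminal tag leaves exposed. DsRed can form tetramers, but peroxisomes import folded and even oligomeric proteins, so that need not stop the journey.

Could the tag instead make the molecule clump or send it somewhere false? Clumping could certainly give us red dots. To explain our result, though, nine in ten of those clumps would have to sit on independently labelled peroxisomes, in three transformants. Cytosolic aggregates have no reason to do that, and DsRed has no peroxisomal signal of its own. The green dots also tell us that matrix import still works in these cells. Clustering might account for a few red-only dots, but hardly for the main pattern.

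Now we follow the hypha from complete medium onto the slide. It maintains peroxisomes without needing fatty acid induction. During a long wait under the coverslip it could run short of oxygen or nutrients, slowing transport and eventually turning over organelles. But the fluorescent protein we see was largely made and delivered well before mounting, and small, moving dots suggest active cells rather than peroxisomes dumped into vacuoles. Movement between the sequential scans would tend to separate true pairs, lowering the overlap, while the singly labelled strains take care of bleed-through.

The student can therefore conclude that CaPex8, as reported by this fusion, localises predominantly to peroxisomes in vegetative hyphae under these conditions, as we would expect for a Pex8 homologue. The unmatched tenth does not establish a second location. Confocal overlap cannot tell us whether the protein lies in the matrix or on either face of the membrane, but it does answer the question of which organelle.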